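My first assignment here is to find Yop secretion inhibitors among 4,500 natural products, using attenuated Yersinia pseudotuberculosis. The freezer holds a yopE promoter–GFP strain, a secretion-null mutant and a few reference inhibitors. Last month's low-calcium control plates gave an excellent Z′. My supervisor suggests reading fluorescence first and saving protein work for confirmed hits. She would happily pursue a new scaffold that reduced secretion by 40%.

In low calcium, yop transcription reports an export block through feedback that appears to engage only at around 70% inhibition or more. Our 40% scaffold could therefore look just like vehicle. Neither a gentler cutoff nor qPCR would reveal a change that never happened, and our Z′ only establishes that complete inhibition is visible.

So I need a secretion measurement on every compound. I will pregrow a YopM–β-lactamase strain in low calcium at 26 °C, dispense 25 µl per well, add compounds at about 50 µM, and incubate for two hours at 37 °C. After centrifuging, I will combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin and read at 490 nm after 30 minutes. Allowing for density, inhibition is 1 − (A_compound − A_null)/(A_vehicle − A_null).

Anything reproducibly beyond noise goes to toxicity checks, a β-lactamase counterscreen and gels of native Yops, whatever GFP does. Few compounds support that feedback threshold, so I will first titrate our references, including a partial inhibitor, and compare both readouts with gels.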